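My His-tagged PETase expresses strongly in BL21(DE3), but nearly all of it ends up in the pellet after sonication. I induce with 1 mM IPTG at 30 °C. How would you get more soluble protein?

I'd first induce colder and more gently, since 1 mM IPTG at 30 °C probably makes PETase faster than it can fold.

1. Grow to an OD600 of about 0.6, cool the culture, then add 0.1 mM IPTG and leave it for 18 to 20 hours at 16 to 18 °C.

2. Try SHuffle T7 Express or Origami 2(DE3) alongside. IsPETase has two disulfides, which form poorly in the BL21 cytoplasm. Check antibiotic compatibility, and make sure your construct lacks the native signal peptide, which can cause aggregation.

3. Check the lysis, because unbroken cells also put protein in the pellet. Use 50 mM Tris at pH 7.5 to 8 with 300 mM NaCl and lysozyme, and omit reducing agents. Sonicate in short pulses on ice, as wild type PETase is heat sensitive. A pellet lane full of host proteins suggests incomplete lysis.

Compare both strains in 10 mL cultures, running equivalent amounts of total, soluble and pellet fractions on a gel. Assay the supernatants with p-nitrophenyl acetate against an empty vector control. Even a faint soluble band can give milligrams per litre after nickel purification.

If it stays insoluble, try a cleavable SUMO or MBP fusion, or a stabilized variant such as FAST-PETase if you don't need this exact enzyme. I'd leave refolding until last.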